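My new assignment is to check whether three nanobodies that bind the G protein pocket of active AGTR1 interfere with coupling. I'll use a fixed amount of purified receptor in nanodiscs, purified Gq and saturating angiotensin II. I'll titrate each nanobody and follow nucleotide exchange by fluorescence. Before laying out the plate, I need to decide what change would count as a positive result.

I remember that pocket binders don't always lower a signal. In yeast that secrete agonist, cytosolic active-state nanobodies raise a mutant AGTR1's transcriptional output over hours. The suggested reasons are delivery of more receptor to the surface or tighter binding of scarce agonist. For a screen in those cells, I'd measure a known binder's direction before choosing a gate.

Here, though, the receptor is purified and its amount is fixed, so there is no trafficking to add more. Agonist is saturating, so higher affinity can't increase occupancy. Neither route could offset competition with Gq, and enough pocket binder should inhibit coupling.

I'll run the ordinary inhibition assay. Each nanobody gets a broad concentration series, alongside an irrelevant nanobody and wells without receptor. I'll subtract receptor-independent exchange from the initial rates and normalize to wells without nanobody. Gq will stay constant because its concentration affects apparent potency.

A concentration-dependent drop in exchange rate that the irrelevant nanobody doesn't produce will count as positive, and I'll fit inhibition curves to compare the three.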